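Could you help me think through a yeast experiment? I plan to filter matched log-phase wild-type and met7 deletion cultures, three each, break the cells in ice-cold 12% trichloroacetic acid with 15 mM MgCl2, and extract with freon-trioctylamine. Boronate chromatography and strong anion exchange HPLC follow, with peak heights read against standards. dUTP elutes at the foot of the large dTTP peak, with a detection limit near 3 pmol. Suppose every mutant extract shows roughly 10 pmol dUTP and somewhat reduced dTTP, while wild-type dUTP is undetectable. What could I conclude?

The first question is whether preparation could create dUTP. Trichloroacetic acid stops enzymes, including dUTPase, but acid can also hydrolyse triphosphates and deaminate dCTP to dUTP. Both reactions are slow on ice, and deamination during a brief extraction should be far too slight to matter. Wild-type dCTP also receives the same treatment without yielding a peak. Magnesium complexes nucleotides but does not convert them into dUTP, and prompt filtration leaves little time for pools to change. Freon-trioctylamine removes the acid and may take a little nucleotide with it, but should treat dUTP and dTTP much alike in both strains.

Boronate retains ribonucleotides through their cis-diols and lets deoxynucleotides pass. Breakthrough of the much more abundant ribonucleotides could add a misleading peak, but it would have to match dUTP's retention time and occur in every mutant extract and no wild-type extract. That is unlikely with matched loads, and would usually reveal itself through other ribonucleotide peaks.

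The neighbouring dTTP peak deserves attention because its foot can add to the measured height or conceal a small shoulder. The mutant has less dTTP, so spillover would work against the observed increase. Conversely, the larger wild-type peak could conceal slightly more dUTP, but it would have to hide about three times the stated detection limit to erase the difference. A modest dTTP difference is unlikely to do that, and spiking wild-type extract with 10 pmol would confirm it.

The supported conclusion is that loss of MET7 raises dUTP and the dUTP/dTTP ratio. For equal cell input, the dUTP increase is at least roughly threefold, with no exact fold change available because wild type is below detection. This fits loss of folate polyglutamylation limiting thymidylate synthesis, so that dUMP accumulates and feeds dUTP while dTTP falls. Increased uracil incorporation into DNA is a reasonable prediction, but needs its own measurement.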